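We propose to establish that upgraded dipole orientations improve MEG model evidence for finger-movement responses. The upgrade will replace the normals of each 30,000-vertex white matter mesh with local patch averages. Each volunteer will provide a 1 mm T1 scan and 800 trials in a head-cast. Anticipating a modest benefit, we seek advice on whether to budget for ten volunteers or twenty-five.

Noisy averages are the usual threat to such a budget, but 800 trials with the head held still should suffice.

The sample size depends first on whether the two conditions differ enough for any one recording to tell them apart. If they don't, recruitment mostly buys more inconclusive comparisons. Averaging white-surface normals, like restoring full-resolution ones, alters them by about 10°, short of the 15° or so detectable in simulation. This probably explains why neither improves fit, and fifteen extra casts would be poorly spent pursuing it.

Change the upgrade before fixing the number. Link vectors between paired white and pial vertices alter orientations by about 25° and usually give a gain visible within an individual, though supporting data are few. Build them from your planned scans, retaining the same vertices on both surfaces, and confirm that their mean angle from the normals exceeds 15° before booking MEG time. Then start with ten volunteers, count free energy differences above 3 and below −3, and compare methods by random-effects family inference.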